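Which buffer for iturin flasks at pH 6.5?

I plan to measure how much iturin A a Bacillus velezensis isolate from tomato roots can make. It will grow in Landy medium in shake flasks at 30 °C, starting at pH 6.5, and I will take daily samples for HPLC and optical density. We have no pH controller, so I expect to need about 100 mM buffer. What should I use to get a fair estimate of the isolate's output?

Most people would reach for MES, since its pKa of about 6.1 suits that pH. However, a good pKa match says nothing about how cells respond to the reagent. In Landy flasks of Bacillus subtilis ATCC 6633 started at pH 6.5, 100 mM MES gives roughly a sixth as much mycosubtilin as 100 mM MOPS. It inhibits production even when pH is held constant.

Mycosubtilin belongs to the iturin family, but whether your isolate suffers the same penalty is unsettled. Make MOPS your provisional choice and check:

1. Prepare replicate flasks with 100 mM MOPS (20.9 g/L of the free acid), 100 mM MES or no buffer.
2. Adjust them all to pH 6.5 and inoculate them alike.
3. Follow pH, biomass and each lipopeptide separately for at least 72 hours.
4. Compare peak iturin titer and iturin per unit of biomass.

This will expose a penalty, although it won't tell you the cause. Keep MES if it matches or beats both alternatives on both measures. Otherwise, assess your isolate in the better of the other two media.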